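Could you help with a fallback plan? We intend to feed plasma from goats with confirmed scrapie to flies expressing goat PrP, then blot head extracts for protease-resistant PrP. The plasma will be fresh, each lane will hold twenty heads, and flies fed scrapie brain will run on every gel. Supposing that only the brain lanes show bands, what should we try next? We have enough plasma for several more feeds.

Most people would suspect the antibody, but bands in your brain lanes would show that it recognises this PrP.

I would look instead at the gap between what proves your method and what you are testing. A detector can perform perfectly on a rich source and miss a poorer or different one. Your blank lanes could therefore mean either that the flies were unaffected or that the blot can't see what affected them. Assuming the former might lead you to dismiss goat plasma wrongly.

RT-QuIC would be the obvious upgrade, but it has this very blind spot in deer PrP flies. Infected brain gives seeding and illness there, whereas infected blood brings on faster climbing decline and earlier death with no detectable seeding. Scarcity and altered propagation are both possible explanations. The evidence comes from few donors, and for goats and blots I can offer only a suspicion.

To test it, spend your next feed on watching live flies. Give 250 microlitres of 1:100 plasma to PrP and non-PrP larvae carrying the same driver, with buffer and identically handled plasma from uninfected goats. Measure climbing as they age, in three groups of 15 mated females, and record deaths three times weekly. If I'm right, infected plasma should steepen the decline only in PrP flies. Should that hold across several donors and a blinded panel, call samples by that difference, even when the lanes are blank.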